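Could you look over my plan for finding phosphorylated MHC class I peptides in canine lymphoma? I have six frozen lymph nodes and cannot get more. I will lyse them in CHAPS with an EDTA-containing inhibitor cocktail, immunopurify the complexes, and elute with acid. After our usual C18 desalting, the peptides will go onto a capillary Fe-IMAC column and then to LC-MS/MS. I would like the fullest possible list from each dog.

Replace the C18 step with a hydrophilic interaction (HILIC) tip. C18 can let hydrophilic peptides escape while carrying along detergents and polymers that suppress ionization. HILIC holds peptides in high acetonitrile while much of that contamination washes through. Work in this order.

1. Switch to EDTA-free inhibitors and lyse with 100 U/mL Benzonase and 2 mM MgCl₂. Co-purified DNA can block your capillary, and EDTA would take up the magnesium the nuclease needs.

2. After immunopurification, spike in phosphopeptide standards and dry the peptides.

3. Pack 10 µL of polyhydroxyethyl aspartamide resin (12–20 µm, 200 Å) over glass fiber in a tip at 350 × g.

4. Make binding solvent of 90% acetonitrile with 20 mM ammonium formate, pH 3. Rinse with 100 µL each of 0.5% formic acid, binding solvent, 200 mM ammonium formate, and water, then equilibrate twice with binding solvent.

5. Dissolve the peptides in 10 µL of 200 mM ammonium formate, add 90 µL acetonitrile, load, and wash with 100 µL binding solvent.

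6. Elute twice with 100 µL of 50% acetonitrile/0.2% acetic acid. Unbuffered formic acid would release retained proteins. Screen an aliquot for polymer ladders, β2-microglobulin, and peptide abundance to decide how much to enrich.

7. Dry, then dry twice from methanol. In a fume hood, add 80 µL anhydrous 3 M methanolic HCl for 15 minutes, dry, and repeat. This stops carboxylates from binding iron, and longer reactions add side products.

8. Load onto Fe-NTA at 0.5 µL/min in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid. Search with +14.0157 Da on Asp, Glu, and C-termini, and check the standards for recovery and esterification.

The evidence for HILIC is thin and concerns total HLA peptides. Cleaner samples may gain less, so split your largest preparation between both cleanups if you can.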